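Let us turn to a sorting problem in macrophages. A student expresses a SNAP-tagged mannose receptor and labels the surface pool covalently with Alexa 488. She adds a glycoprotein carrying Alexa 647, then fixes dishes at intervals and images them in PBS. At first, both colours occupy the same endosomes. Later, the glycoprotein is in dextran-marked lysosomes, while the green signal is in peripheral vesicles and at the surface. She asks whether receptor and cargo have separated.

Before trusting an absence, ask whether the label could shine in that location. If the green came from GFP, we would hesitate. Acid switches most GFP fluorescence off, and the signal may stay hidden in fixed cells until they are permeabilized in neutral buffer.

But look at what she used. Her green label is Alexa 488, whose brightness changes very little between neutral and lysosomal pH. The same holds for Alexa 647. If much labelled receptor had accumulated beside the cargo, she should see it. She has no reason to add an unmasking step.

So she proceeds in the ordinary way. She checks single-label controls for bleed-through, subtracts background, and draws lysosome boundaries from the dextran image. Then she measures how much of each colour lies within them at each time, using the same microscope settings throughout.

Cargo rising in lysosomes while receptor remains elsewhere supports the straightforward answer that the two were sorted apart. She can report that labelled receptor was not detected in lysosomes, and that its distribution is consistent with recycling.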